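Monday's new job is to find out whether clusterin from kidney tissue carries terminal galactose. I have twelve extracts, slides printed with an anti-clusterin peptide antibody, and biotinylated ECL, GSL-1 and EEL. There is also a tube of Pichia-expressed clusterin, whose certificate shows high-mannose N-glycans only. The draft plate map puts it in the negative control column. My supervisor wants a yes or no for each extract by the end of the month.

The certificate describes glycans, but my cutoff depends on binding. All three lectins can light up a high-mannose yeast protein. With ECL and GSL-1 it may outshine galactosylated tissue protein, in which case I would write "no" beside real positives. Labs differ on this and the mechanism is unsettled, so I will test our tube against buffer and keep it out of the cutoff meanwhile.

Better negatives can come from the extracts themselves. I will treat aliquots with β1-4-galactosidase for ECL, or α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1, next to mock digests, and verify removal separately. PNGase F is an alternative if the ligands are N-linked.

After oxidizing and blocking the antibody's glycans, I will check that capture matches and pick an input on the rising part of the dilution curve. Provided the digested replicates read near buffer, their mean plus three standard deviations sets the line. A "yes" must cross that line and drop with galactosidase. Wherever microvirin also binds, all three signals stay ambiguous until digestion or mass spectrometry supports galactose.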